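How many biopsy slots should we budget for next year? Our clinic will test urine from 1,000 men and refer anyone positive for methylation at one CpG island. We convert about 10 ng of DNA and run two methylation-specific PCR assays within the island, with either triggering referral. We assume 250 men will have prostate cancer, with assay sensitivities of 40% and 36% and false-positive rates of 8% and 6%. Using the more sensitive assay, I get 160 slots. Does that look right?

Two assays on one island often flag substantially different men when the DNA is scarce and fragmented. Their regions lie on separate pieces, conversion separates the strands, and few tumor copies enter a reaction, even after a rectal exam. Your 160 assumes complete overlap. I would provisionally budget about 230.

First, calculate the cancer referrals under independence. The assays would detect a = 100 and b = 90 of N = 250 men, so U = a + b − ab/N = 154.

Second, allow for their shared dependence on tumor shedding. Use M + k(U − M), where M is the larger individual count and k starts at 0.7. This gives about 138 referrals.

Third, do the same for the 750 men without cancer. Individual counts of 60 and 45 give U = 101.4 and a forecast of about 89. Your total is therefore about 227. Full independence would require about 255 slots, which is plausible enough to cover in your contingency.

Fourth, make sure the laboratory procedure matches the forecast. Use short amplicons in different regions, on opposite strands where possible, and run both for everyone. If the result feeds a panel, count the island once using its stronger signal.

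Finally, pilot real urine from cases and controls before fixing the budget, because cell line DNA will not mimic its fragmentation. The evidence for 0.7 is limited, and pairs can range from mostly redundant to effectively independent. In each group, take the count C positive by either assay, estimate k = (C − M)/(U − M), and bootstrap patients for an interval. Expect less gain if one assay already finds nearly every methylated tumor.

On your assumptions, the second assay adds about 38 cancers and 29 unnecessary biopsies. Keep it if the pilot supports an acceptable trade, recheck your referral threshold against your target specificity, and then book the slots.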